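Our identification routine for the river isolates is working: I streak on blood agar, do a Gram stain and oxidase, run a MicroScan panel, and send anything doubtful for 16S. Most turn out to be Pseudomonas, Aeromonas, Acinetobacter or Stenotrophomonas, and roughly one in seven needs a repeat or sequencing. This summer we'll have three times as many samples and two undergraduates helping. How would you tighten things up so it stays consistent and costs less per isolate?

I'd keep the routine and put it on a one-page bench sheet: one isolate per plate, fresh single colonies, timed oxidase with daily controls, a standard inoculum and a purity plate. Have each student identify ten known isolates blind before working alone.

Set a fixed rule for doubtful results, such as sequencing anything below 85% or at odds with the colony appearance. Check purity and the oxidase entry before repeating a panel, since some Stenotrophomonas read positive and get misnamed. This can depend on the brand, so try yours on several sequenced S. maltophilia before summer. Retest suspect positives with a second brand and, if negative, recalculate the ID from the existing wells. Log the reason for every repeat.

For savings, get a MALDI-TOF quote, as it often costs less than a panel and could replace most of yours. Otherwise, unless you need abundance data, identify two representatives per colony type per sample, freeze the rest in glycerol, and batch the 16S in 96-well plates.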